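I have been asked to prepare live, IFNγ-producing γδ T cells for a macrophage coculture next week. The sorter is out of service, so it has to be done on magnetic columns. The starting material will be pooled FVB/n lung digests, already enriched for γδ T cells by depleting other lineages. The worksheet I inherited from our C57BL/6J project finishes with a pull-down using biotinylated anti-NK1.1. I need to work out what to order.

That last step won't transfer. NK1.1 goes with CD27⁺, IFNγ-biased cells in C57BL/6J, but in FVB/n it sits mainly on the CD27⁻, IL-17-biased side, particularly on lung Vγ6⁺ cells. A bead sees the same antigen as a sorter, so my column would probably retain mostly IL-17 producers.

I'll order biotinylated anti-CD27 for the capture and skip NK1.1 altogether, since a second selection costs cells for no known gain. The strain evidence is thin and CD27 only enriches, so I'll stimulate some eluate and flow-through and stain both for IFNγ and IL-17A.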